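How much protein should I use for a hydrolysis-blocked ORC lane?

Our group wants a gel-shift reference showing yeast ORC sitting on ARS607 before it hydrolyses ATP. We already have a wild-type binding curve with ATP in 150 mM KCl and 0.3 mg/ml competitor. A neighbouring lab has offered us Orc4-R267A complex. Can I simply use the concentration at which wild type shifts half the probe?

Best answer: Keep that concentration, but use wild-type ORC and replace ATP with ATPγS. You should get similar occupancy with hydrolysis suppressed. Although R267A footprints normally in gentle conditions, in your buffer expect it to miss the roughly sevenfold boost from ATP, leaving most of your probe free. That expectation rests on a single origin, so run both proteins with ATP, ATPγS and no nucleotide, and compare shifted/(shifted + free). Accept the mutant as a reference only if it matches wild type in both occupancy and ATP stimulation.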